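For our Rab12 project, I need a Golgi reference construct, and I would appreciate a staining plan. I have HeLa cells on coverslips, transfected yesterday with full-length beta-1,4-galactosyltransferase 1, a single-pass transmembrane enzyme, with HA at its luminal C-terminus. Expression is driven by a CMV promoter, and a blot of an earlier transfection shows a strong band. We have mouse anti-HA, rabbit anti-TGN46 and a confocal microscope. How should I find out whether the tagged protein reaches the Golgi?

Fix the cells directly, then permeabilize and stain them in the ordinary way.

That order causes trouble when a protein has a large soluble pool. Overexpressed Rab12, tagged at either end, can fill the cytosol and conceal its own Golgi signal. The remedy there is a brief treatment with cold digitonin and a washout before fixation. Success with that treatment varies among labs, so check it against untreated coverslips when you get to Rab12 itself. Your present protein, however, spans the membrane. It is inserted at the endoplasmic reticulum and travels within membranes, leaving no appreciable cytosolic pool to remove. Extraction would only add a risk of losing cells.

1. Rinse the coverslips gently with PBS, including an untransfected one to establish antibody background.
2. Apply 4% paraformaldehyde for 15 minutes, then rinse three times with PBS.
3. Block and permeabilize for 30 minutes using PBS containing 0.1% Triton X-100, 2.5% fetal bovine serum and 0.2 M glycine. Triton gives the antibody access to your luminal tag.
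4. Add anti-HA and anti-TGN46 at their established dilutions for about an hour.
5. Rinse three times, add distinguishable anti-mouse and anti-rabbit secondaries for an hour in the dark, rinse again and mount.
6. Acquire the channels sequentially without saturation, choosing cells with a range of expression levels.

Look for an HA ribbon beside the nucleus that closely follows TGN46. A small offset is reasonable because the proteins favor neighboring Golgi compartments. If the brightest cells also show a network and a nuclear rim, the likely explanation is enzyme accumulating in the endoplasmic reticulum. Washing out cytosol would leave that signal in place, so use less DNA and judge targeting in the modest expressers.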